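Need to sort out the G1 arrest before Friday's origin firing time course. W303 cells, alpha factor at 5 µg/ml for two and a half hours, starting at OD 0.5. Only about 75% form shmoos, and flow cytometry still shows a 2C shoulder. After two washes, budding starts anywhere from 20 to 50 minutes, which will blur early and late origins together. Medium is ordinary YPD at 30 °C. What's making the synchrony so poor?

Most likely your cells are degrading the alpha factor. Standard W303 is BAR1, and at OD 0.5 and rising, its protease lets cells escape.

Start at OD 0.2 from a culture kept in log phase, add 5 to 10 µg/ml, and repeat the dose at 60 and 90 minutes. Release at about two hours, once over 95% are unbudded. Filter, wash well and resuspend in prewarmed YPD with 50 µg/ml Pronase, since leftover pheromone staggers entry. Releasing at 23 to 25 °C helps separate early and late origins.

Do a trial before Friday, sonicating samples because clumps mimic 2C cells. If arrest remains poor, try fresh peptide and a fresh MATa colony, or borrow a bar1 deletion strain, which needs only 50 to 100 ng/ml.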